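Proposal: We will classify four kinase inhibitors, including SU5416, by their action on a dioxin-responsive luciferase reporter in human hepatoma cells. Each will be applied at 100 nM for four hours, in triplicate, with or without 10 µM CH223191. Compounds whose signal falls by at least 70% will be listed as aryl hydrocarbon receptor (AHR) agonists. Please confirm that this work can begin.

Review: One cutoff is being applied to several ligands as though all were equally easy to block. Antagonists can be selective among activators of the same receptor, so such a rule sorts compounds by their sensitivity to the blocker. Your list may omit true agonists, most likely SU5416.

Please revise before starting. SU5416 acts through AHR, yet in short hepatoma assays it can retain most of its signal under this hundredfold excess. The effect is unexplained and results elsewhere are mixed, so check it in your line. Titrate CH223191 separately against each active compound, with 1 nM TCDD as the positive control for blockade. Report retained signal with confidence intervals, as triplicates may miss slight inhibition. Leave any resistant compound unclassified until you have compared its response in wild-type and AHR-deficient cells.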